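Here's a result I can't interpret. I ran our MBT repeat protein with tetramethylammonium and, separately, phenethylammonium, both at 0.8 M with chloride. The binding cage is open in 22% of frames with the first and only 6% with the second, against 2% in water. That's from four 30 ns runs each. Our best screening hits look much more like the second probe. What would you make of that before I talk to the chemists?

My best bet is that tetramethylammonium is simply better at holding the cage open, which doesn't count against your hits. MBT cages recognise methylated lysine, usually mono- or dimethyl, and a methylated cation mimics that better than a primary ammonium, which is costly to desolvate. If your hits are secondary or tertiary amines, phenethylammonium matches their scaffold but misses their binding group.

The difference could also be sampling noise, since one long opening in four 30 ns runs could produce most of that 22%. Compare replicas and count separate opening events. I wouldn't yet distinguish 6% from 2%. A third possibility is that phenethylammonium sticks elsewhere or π-stacks at 0.8 M despite its charge, leaving fewer free probes. Check probe contacts and the ring-centre radial distribution function. If there is a strong peak at 3.5 to 6 Å with persistent stacks, dilute it or add ring-centre dummy atoms that repel only each other.

The quickest test is to inspect the open frames. Nitrogen inside the cage supports cation recognition, while a phenyl ring across the entrance suggests blocking. Make sure your definition doesn't score an occupied cage as closed.

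Next, I'd compare both probes with N-methyl and N,N-dimethyl phenethylammonium at 0.25 M, using eight 100 ns runs each. If openings remain rare, try metadynamics on the cage width.

Tell the chemists that the cage appears to open more with a methylated cation, but that this is preliminary and doesn't rank affinity. Ask whether they have matched pairs differing in N-methylation.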